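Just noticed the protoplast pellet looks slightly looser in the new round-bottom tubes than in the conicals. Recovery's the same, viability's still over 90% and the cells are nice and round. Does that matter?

No, that's normal. A round bottom spreads the cells over a wider area, so the pellet packs less tightly than in a cone. With unchanged recovery, viability over 90% and round cells, your protoplasts are fine, and round-bottom tubes are often preferred because the pellet resuspends so gently.

Keep your current spin settings, since spinning harder only risks damage. A looser pellet is a little easier to disturb, so keep the brake low and leave a small amount of liquid behind when you remove the supernatant.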